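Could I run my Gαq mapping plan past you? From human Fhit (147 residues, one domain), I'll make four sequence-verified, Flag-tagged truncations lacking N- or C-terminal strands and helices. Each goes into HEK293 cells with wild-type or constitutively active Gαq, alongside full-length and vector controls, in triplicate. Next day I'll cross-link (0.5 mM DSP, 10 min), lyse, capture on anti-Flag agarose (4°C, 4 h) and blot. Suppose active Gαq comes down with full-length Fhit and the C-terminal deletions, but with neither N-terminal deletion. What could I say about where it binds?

I start by picturing what these deletions leave behind. Fhit is one compact domain, with helices packed against a shared sheet, and it forms a dimer. Removing strands and helices takes away parts of that structure, so I can't assume that the remainder keeps its shape.

One consequence could be that the cells degrade the N-terminal truncations. A severalfold drop in bait might put a modest Gαq band below detection, and losses that large are quite plausible for a damaged domain this small. Sequence verification won't reveal that, but Flag blots of the inputs and eluates will.

Even with equal Flag bands, though, I'd worry that the protein is present but misfolded or unable to dimerise. That could destroy a binding surface anywhere on Fhit and give exactly the same blank lanes. The two N-terminal deletions don't independently confirm each other, since both remove the same initial structure. Binding by the C-terminal deletions doesn't settle it either, because the two ends needn't contribute equally to folding.

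I also wonder whether DSP could trap Gαq on sticky, partly unfolded C-terminal truncations. If they retain a preference for active over wild-type Gαq, with clean vector lanes, I'd consider that unlikely.

So I'd say that the deleted C-terminal residues are dispensable for association, provided that preference holds, but I couldn't say that Gαq binds the N terminus. Loss of stable, folded Fhit explains those negatives at least as well as loss of a contact. After checking bait levels, I'd move to small clusters of surface substitutions in full-length Fhit, both within and outside the N-terminal region. Mutants that lose Gαq while keeping normal expression, dimerisation and Ap3A hydrolysis would locate a candidate surface, and binding between purified proteins would show whether the contact is direct.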